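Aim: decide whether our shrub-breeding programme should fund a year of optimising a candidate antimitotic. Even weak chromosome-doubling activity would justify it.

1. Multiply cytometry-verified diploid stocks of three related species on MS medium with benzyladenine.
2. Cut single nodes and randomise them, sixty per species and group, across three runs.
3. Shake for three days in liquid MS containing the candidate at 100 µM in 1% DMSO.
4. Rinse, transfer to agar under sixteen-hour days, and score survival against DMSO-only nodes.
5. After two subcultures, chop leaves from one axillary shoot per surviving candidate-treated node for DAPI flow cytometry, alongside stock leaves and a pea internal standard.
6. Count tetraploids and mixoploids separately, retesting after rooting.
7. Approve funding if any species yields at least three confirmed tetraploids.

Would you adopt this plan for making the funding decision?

Because even weak activity would earn funding, I need this trial to distinguish a small effect from none. Three tetraploids among sixty nodes is five per cent, and any of three species can trigger approval, so I want to know what else could produce them.

Pre-existing polyploidy is unlikely in verified diploid stocks. Nuclei in G2 or endoreduplicated leaf cells could inflate a 4C peak, but a true tetraploid should lack the 2C peak, and the pea standard anchors its position. Separating mixoploids and retesting after rooting deals reasonably with unstable chimeras. I would therefore trust the ploidy calls.

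Their cause is less certain. Multiplication on benzyladenine, three days submerged with DMSO and further subcultures could yield occasional doubled shoots, particularly if adventitious growth is mistaken for axillary growth. Axillary shoots are usually stable, but the background here is unknown. The DMSO nodes are scored only for survival, and stock leaves have not undergone the same handling. Retesting would confirm a spontaneous tetraploid just as readily as an induced one.

The opposite error also matters. Antimitotics often have a narrow window between doing nothing and killing dividing cells, and 100 µM could miss it. Still, three days at that concentration is a substantial exposure, survival scoring will reveal gross toxicity, and refining the dose is what the funded year is for. I am more troubled that a weak agent will often double only part of a multicellular bud. It could produce many mixoploids and few solid tetraploids, failing the rule while showing exactly the activity sought.

I would adopt the plan with two changes, being fairly confident that it otherwise risks a wrong decision in either direction. First, put shoots from the DMSO-only nodes through identical subculture, cytometry and retesting. Second, approve funding on a convincing excess of tetraploids plus mixoploids over those matched controls, instead of a fixed count of three.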